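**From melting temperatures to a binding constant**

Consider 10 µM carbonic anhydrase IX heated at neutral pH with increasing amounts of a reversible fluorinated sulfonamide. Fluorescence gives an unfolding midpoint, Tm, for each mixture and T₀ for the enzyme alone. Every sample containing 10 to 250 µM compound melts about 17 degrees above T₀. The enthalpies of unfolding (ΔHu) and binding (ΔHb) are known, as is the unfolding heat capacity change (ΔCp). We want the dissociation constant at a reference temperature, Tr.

Calculate Kd from T₀ and the first saturated point alone. Mass balance, in kelvin and molar units, shows why.

At Tm, the unfolding constant is Ku = exp(−ΔGu/RTm), where ΔGu = ΔHu(1 − Tm/T₀) + ΔCp[Tm − T₀ − Tm ln(Tm/T₀)].

Half the active protein, Pt, is unfolded. Free folded protein is therefore Pt/(2Ku), complex is (Ku − 1)Pt/(2Ku), and free ligand is Kd(Ku − 1). Adding the last two gives total ligand, Lt, so:

Kd(Tm) = Lt/(Ku − 1) − Pt/(2Ku)

Kd(Tr) = Kd(Tm) exp[(ΔHb/R)(1/Tr − 1/Tm)]

Equilibrium requires Tm to rise with Lt. Here it stalls, perhaps because release is slow, so surplus ligand merely inflates the calculated Kd. Hence we use Lt = 10 µM and measure Pt carefully.

That choice is empirical and thinly tested. Repeat at pH 5, with its own unfolding parameters, to weaken binding. Correct both results using the sulfonamide and zinc-bound water pKa values, pKs and pKz:

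Kd,int = Kd(Tr)/[(1 + 10^(pKs − pH))(1 + 10^(pH − pKz))]

Unless these agree within roughly twofold, the estimate remains unconfirmed.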